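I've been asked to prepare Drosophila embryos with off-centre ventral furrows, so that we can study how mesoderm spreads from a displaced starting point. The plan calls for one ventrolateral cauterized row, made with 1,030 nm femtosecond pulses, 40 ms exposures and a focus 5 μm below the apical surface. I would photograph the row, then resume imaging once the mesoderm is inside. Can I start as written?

Everything here rests on a tether that I see once and then take on trust. Force can undo a tether partway through, after which I would be observing a different object under the old label. I remember that flowing medium can pluck membrane bulges off antibiotic-treated bacteria. They stop growing and persist, which probably helps explain why bulges seem to survive longer under flow.

My tether joins ectoderm to vitelline membrane, and the furrow itself tugs at it. While it holds, the furrow should shift toward that side. If it parts, movement returns toward normal, and the mesoderm may enter nearer the midline than intended. I could then mistake symmetrical spreading for correction of an offset that was barely there.

So the depth has to change. Focusing 2–5 μm down is known to give resistance followed by release. To hold throughout invagination, I must focus where the epithelium touches the membrane. I'll keep 40 ms, use about 200 mW at the back aperture, and refocus along the curve. I'll also film through invagination, confirm by kymograph that each row stays put, and record where the furrow actually goes in.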